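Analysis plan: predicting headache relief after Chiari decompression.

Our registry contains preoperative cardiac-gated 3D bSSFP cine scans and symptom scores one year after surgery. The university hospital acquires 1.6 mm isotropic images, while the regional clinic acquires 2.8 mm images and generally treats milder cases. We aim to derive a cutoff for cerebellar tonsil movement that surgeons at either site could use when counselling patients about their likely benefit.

The cutoff will be developed from the 1.6 mm scans only. We will measure movement by phase-based optical flow, which can exaggerate displacement once voxels exceed approximately 1.8 mm. Pooling could therefore assign spuriously large motion to the milder cases, distorting both the cutoff and its association with recovery.

Harmonizing matrix dimensions and smoothing width does not remove this risk. The estimator effectively divides temporal phase change by spatial phase gradient, both derived from image brightness, so blur need not reduce the answer. Fluctuating signal where tonsil and fluid share a voxel may increase it. The evidence is qualitative and supplies no conversion factor. A site covariate would also mix measurement bias with real differences in severity.

We will process eligible scans with common image padding and a fixed Gaussian window of σ = 6 mm, then model relief against apparent displacement and cross-validate the cutoff. The clinic will be asked to adopt 1.6 mm. Its existing scans will become eligible only if volunteers imaged repeatedly under both protocols show differences within repeat-scan variability.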